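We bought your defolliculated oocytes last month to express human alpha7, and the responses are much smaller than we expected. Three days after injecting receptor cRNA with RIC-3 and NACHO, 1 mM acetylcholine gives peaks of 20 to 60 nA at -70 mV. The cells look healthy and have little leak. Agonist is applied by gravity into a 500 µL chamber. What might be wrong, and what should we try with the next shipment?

The likeliest problem is slow agonist delivery. Alpha7 desensitises within milliseconds at 1 mM acetylcholine, while a 500 µL chamber takes seconds to exchange, so the receptors never open together and the peak is blunted.

The quickest test is to preapply 10 µM PNU-120596 for a minute, then apply it with 100 µM acetylcholine. It largely removes desensitisation, so currents of many microamps point to delivery, whereas a response that stays small points to expression. Do this last on each cell and clean the lines afterwards, because it carries over.

With the next shipment, I would work through these in order:

1. Speed up the application. Use a chamber of 100 µL or less at 5 to 10 mL/min, or place a tube of about 1 mm bore 1 to 2 mm from the oocyte. Gravity is fine if the dead volume is small. Check with dye, aiming to cover the cell in well under a second.
2. Remove any standing desensitisation. A dribbling agonist line can suppress responses before you start, so check the valves and wash for three minutes between applications. Make acetylcholine fresh each day, and leave out atropine if you use it, since it can inhibit alpha7.
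3. Check the cRNA if the PNU response is weak. It should be capped and run as a single band, ideally from a vector with Xenopus globin untranslated regions. Inject 10 to 20 ng of alpha7, keep the cells at 16 to 18 °C and compare days 3 and 5.
4. Titrate the chaperones, because excess RIC-3 can retain alpha7 inside the cell. Compare about 1 and 5 ng of RIC-3, holding NACHO at 2 to 5 ng.

Peaks of several hundred nanoamps to a few microamps are a reasonable target. If you cannot change the perfusion, pipette agonist directly beside the oocyte and measure net charge, which is less sensitive to exchange speed than peak current.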